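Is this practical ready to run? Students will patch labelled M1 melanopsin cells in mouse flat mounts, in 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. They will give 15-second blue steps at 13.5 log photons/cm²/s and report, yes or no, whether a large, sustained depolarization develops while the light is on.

Best answer: You are trusting a block, and blocks can be partial, much as fly neurons can keep expressing a reporter despite a repressor meant to stop it. Your mixture can spare OFF signalling, probably via GluK1 receptors, giving hyperpolarization during light and bursts afterwards. This varies by lab and may escape population spike recordings, so anyone needing a flat trace should check voltage with the GluK1 antagonist ACET at 1 μM.

To mislead your students, though, it would have to create or conceal a large depolarization during illumination. It has the wrong sign to create one, and is too modest to hide an M1 response to such bright light. Offset bursts fall outside your scoring window. Run the practical as written.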